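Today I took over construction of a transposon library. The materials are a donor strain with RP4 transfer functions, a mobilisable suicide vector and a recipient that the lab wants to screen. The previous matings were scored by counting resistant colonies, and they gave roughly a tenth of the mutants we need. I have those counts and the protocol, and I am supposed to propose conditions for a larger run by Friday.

Most people would start by pouring in more donors, and that was my instinct too. However, an ordinary suicide vector gives its recipient no entry exclusion. Donors keep engaging the same cell and can kill it, so yield may drop.

My better option is to add RP4 trbK with expression signals that work in the recipient. It has to ride on the transferred DNA, since a copy left in the donor protects no recipients. I will use the tested position inside the transposon, remembering that it could affect fitness or later matings.

I will run old and new vectors in triplicate at 1:1 and 10:1, fixing recipient input and time. After counterselecting donors, I will count total and edited recipients, and divide the totals by those of a donor-free control. If survival drops at 10:1 and trbK restores it, I have lethal zygosis. If survival is already good, I expect little gain. Friday's proposal will be to scale whichever condition gives the most edited cells per mating, then verify unique insertions by sequencing.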